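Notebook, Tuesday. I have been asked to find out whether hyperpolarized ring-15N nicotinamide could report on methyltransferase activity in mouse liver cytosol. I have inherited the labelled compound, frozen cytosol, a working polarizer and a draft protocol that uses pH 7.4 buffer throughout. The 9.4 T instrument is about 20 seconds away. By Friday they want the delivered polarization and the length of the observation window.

The walk worries me most. With a ring pKa of 3.35, pH 7.4 looks comfortable, but neutral low-field T1 is estimated at only 2.5 seconds. Twenty seconds gives exp(−8), which is essentially nothing. Proton exchange may be responsible, though that is unproven. The lifetime keeps lengthening up to pH 12–13, so that is where I should transport it, with no need for a protective additive or transport magnet. D2O is tempting, but it fails at neutral pH and lowers T1 and polarization in base.

First I'll make a trehalose glass with 29 mM trityl and 0.5 mM gadolinium. No base goes into this stock, because it would hydrolyze the substrate.

Next I'll prepare ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH at pH 13, and check that a practice dissolution comes out at 12–13.

The supporting evidence is thin and other labs' results are mixed, so I'll run alkaline and neutral shots without cytosol. I expect the alkaline peak near 300 ppm, with T1 around half a minute. I'll correct for pulsing with 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR the repetition time. If the peak is missing, I'll check pH first. If T1 is short, I'll try more solvent.

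For polarization I need a thermal reference. Hydrolysis will continue during that long acquisition, so I must also integrate the nicotinate about 1.8 ppm upfield.

Finally, the enzyme needs neutral conditions. I'll add pretitrated acid at the magnet, mix well to avoid a doubled resonance, add the solution to the cytosol and acquire immediately. A few seconds in the stray field could cost most of the signal, and neutral T1 is only about 15 seconds even at 9.4 T. Friday's figures must therefore come from a neutralized run.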